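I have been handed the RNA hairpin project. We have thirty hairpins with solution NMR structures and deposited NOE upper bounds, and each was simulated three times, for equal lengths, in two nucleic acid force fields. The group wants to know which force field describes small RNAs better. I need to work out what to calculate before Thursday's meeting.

An NOE reports an average over many molecules, weighted heavily toward short distances. A loop base that stacks in only one run could satisfy a bound for the whole ensemble, so scoring runs separately would exaggerate the violations.

I will therefore combine the runs first: R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with that exponent. I need p = 3 for windows up to roughly the tumbling time and p = 6 for much longer ones. Each hairpin's score is max(0, R − bound), averaged over all restraints.

If the worst violations share a nucleotide, I should check its assignment, apply any justified correction to both force fields and report both versions.

Replicate scatter cannot tell me how hairpins differ. I will fit mixed-effects models with force field fixed and hairpin random, testing force field by likelihood ratio. Hydrogen bonds and size-normalized RMSD get models too, with replicates nested, since they may disagree with the NOEs.

I am borrowing this from protein work, so effect sizes for RNA are uncertain. Dropping each hairpin and replicate in turn will show whether any lead holds.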